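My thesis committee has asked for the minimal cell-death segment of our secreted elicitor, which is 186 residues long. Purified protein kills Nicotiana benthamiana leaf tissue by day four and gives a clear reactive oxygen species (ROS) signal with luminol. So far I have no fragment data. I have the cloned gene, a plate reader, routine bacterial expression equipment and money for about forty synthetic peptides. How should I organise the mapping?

Most people would infiltrate overlapping peptides and shorten whichever one kills. The flaw is that a segment can be nonlethal as a free peptide, even while triggering ROS, yet lethal as a purified fusion. You could discard the right region or settle on one that is too long. Spend your peptide budget on ROS and use fusions for death.

First, screen overlapping 30-mers on leaf discs with luminol at 1 µM, repeating negatives at 10 µM. Trim the region common to the positives and compare half-maximal concentrations to define a core.

Next, clone that core behind an N-terminal His tag and maltose-binding protein (MBP). Do likewise for the whole elicitor, the core with four native residues added at each end, and a ladder of truncations. Express them in E. coli and purify on nickel resin. Do not cleave off MBP.

Choose the dose by diluting the full-length fusion across about 1 nM to 1.5 µM. Test the fragments at a common molarity well above the half-maximal dose, for example 1 µM for a midpoint near 20 nM.

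Every leaf needs the full-length fusion and MBP purified in the same way. Also place the synthetic core beside its exact fusion counterpart, because the evidence for a format difference is limited to one family. Peptides remain usable if yours kills reliably. Read the leaves on days two through five in three independent experiments.

Before calling any fragment inactive at your dose, require that its fusion repeatedly matches MBP, that a longer fusion kills, and that the insert is intact, preferably by mass spectrometry.

Finally, make alanine substitutions in fusions for death and in peptides for ROS. Overlapping essential residues point to one epitope. Verify that disabling substitutions abolish both responses in the complete elicitor.

Give your committee a minimum for each readout, with format and dose. They may differ, and a lethal fusion does not establish activity without MBP.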